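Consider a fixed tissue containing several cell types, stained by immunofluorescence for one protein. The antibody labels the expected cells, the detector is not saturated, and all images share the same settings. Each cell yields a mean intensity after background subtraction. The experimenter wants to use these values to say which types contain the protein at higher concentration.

In a simple linear model, a cell's intensity is A = g × a × C, where g is imaging gain, C is concentration and a is detection efficiency in that cell type. Specificity ensures that the signal comes from the right protein. It does not make a constant, since fixation or binding partners might obscure the epitope. A type with twice the protein and a quarter of the efficiency looks half as bright, so even ranks can reverse, in every replicate.

Now co-stain with an independent antibody, giving B = h × b × C, with its own gain h and efficiency b. The ratio A/B cancels concentration. Dividing each channel by its field median also cancels gain:

d = log2(A/median A) − log2(B/median B) = log2(a/b) + a field constant.

Calculate d for cells well above background and compare types within fields, using animals as replicates. A one-unit gap is a twofold disagreement that concentration cannot explain under this model.

Accept a biological difference when both antibodies give its direction and their disagreement is comparatively small. Because d contains only a/b, it cannot reveal a shared bias or identify the correct antibody. That requires other evidence, such as an endogenous tag. Linearity remains an assumption.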